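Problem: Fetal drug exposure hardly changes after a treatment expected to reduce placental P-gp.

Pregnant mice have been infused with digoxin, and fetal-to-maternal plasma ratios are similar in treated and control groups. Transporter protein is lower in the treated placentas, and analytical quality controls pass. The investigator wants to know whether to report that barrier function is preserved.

The telling detail is the use of digoxin in a mouse placenta. P-gp is located between two syncytial layers coupled by gap junctions, which appear to carry narrow drugs with low membrane permeability past it. Even total loss of P-gp may raise the digoxin ratio by less than half, so this result cannot establish preserved function. Validation in brain or cell culture does not help.

Remedy: Repeat with paclitaxel, a bulkier, lipophilic substrate whose ratio should rise severalfold without P-gp.

1. Deliver about 3 µg/h under the skin for 48 hours, and check that concentrations have levelled off.
2. Aim to quantify 0.2 ng/mL, as normal fetal levels are only a few percent of maternal levels.
3. Determine free fractions in every group by equilibrium dialysis. Multiply the total ratio by the fetal fraction and divide by the maternal fraction.
4. Match gestational days, because fetal albumin climbs steeply in late pregnancy.

Evidence for the junctional route is indirect and covers few drugs, so include knockout or inhibitor controls. An unbound ratio below one is insufficient proof of activity, since it also occurs without P-gp.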